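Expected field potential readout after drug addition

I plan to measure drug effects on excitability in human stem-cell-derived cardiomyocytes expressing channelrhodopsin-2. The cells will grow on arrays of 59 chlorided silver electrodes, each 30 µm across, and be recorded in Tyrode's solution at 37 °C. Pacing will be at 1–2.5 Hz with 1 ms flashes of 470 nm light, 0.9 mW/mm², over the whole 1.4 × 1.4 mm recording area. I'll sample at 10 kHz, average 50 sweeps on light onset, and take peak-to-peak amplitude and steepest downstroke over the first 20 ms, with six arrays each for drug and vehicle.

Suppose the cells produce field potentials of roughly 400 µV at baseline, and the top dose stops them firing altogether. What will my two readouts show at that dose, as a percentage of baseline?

Silent cells would suggest readings near zero, but chlorided silver is photosensitive, and your blue flash falls directly on the electrodes. The resulting voltage is locked to light onset, so it survives averaging and sits inside your 20 ms window. It could rival a 400 µV signal, and its sharp edges could dominate the downstroke. It also contaminates baseline, and vehicle arrays won't remove it.

Record identical flashes on cell-free arrays and after fully silencing the cells, then subtract each electrode's artefact or exclude it if it ends before the spike.

As planned, both readouts will level off above zero, possibly near baseline for the downstroke, at percentages only that artefact measurement can establish.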